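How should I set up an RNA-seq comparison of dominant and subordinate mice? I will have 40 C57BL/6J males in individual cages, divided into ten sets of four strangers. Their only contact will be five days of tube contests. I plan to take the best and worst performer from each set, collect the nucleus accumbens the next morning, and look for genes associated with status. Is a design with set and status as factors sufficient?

That design is reasonable, but confirm the status labels before collecting tissue, because you cannot retest afterward. Males housed and tested like yours have unstable ranks over roughly a week of tube contests. Your best and worst performers could reflect luck, which no expression model can repair.

Extend testing to seven days or more, with two round robins daily and the order reversed for the second. Calculate Elo ratings, and call a set ranked only when nobody changes position for at least four round robins. Across all ten sets, also check that rank persistence and repeat wins within pairs exceed what simulated coin flips give.

When a set fails, postpone dissection and try a resident-intruder round robin. Every male hosts each setmate once in his home cage, for 30 to 60 minutes under dim red light. Track body weight, since it falls during the protocol. Ranks are steadier after these encounters, though the evidence is thin and mixed across labs, so rerun the tube check. Sequence only the sets that pass.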